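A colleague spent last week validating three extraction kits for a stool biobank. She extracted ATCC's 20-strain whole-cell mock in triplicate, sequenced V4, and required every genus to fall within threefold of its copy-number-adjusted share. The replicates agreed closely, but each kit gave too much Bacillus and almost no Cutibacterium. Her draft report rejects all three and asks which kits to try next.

The rejection is premature, because neither discrepancy establishes an extraction fault. Standard V4 primers largely miss Cutibacterium, which a matching DNA standard should confirm. More importantly, this particular cell product can return Bacillus at around five times nominal with kits that perform well elsewhere, pushing every other share down. Tough cell walls would predict a deficit, and the cause is unresolved. Close replicates show only that the error repeats.

She should keep the three candidates and rerun them, at least in duplicate, on this mock and one from a different manufacturer. Blanks and split specimens from three individual donors belong in that batch.

Her threefold criterion can then be applied to each product. If only ATCC remains severely and similarly distorted across kits, it should be reported but carry no weight in selection. Genus-level Bray-Curtis dissimilarity on the other mock, contamination and practicality should decide, provided donor variation dwarfs kit variation.

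Evidence on this anomaly is sparse, and kits can share a bias. Another lot and qPCR would strengthen her conclusion.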